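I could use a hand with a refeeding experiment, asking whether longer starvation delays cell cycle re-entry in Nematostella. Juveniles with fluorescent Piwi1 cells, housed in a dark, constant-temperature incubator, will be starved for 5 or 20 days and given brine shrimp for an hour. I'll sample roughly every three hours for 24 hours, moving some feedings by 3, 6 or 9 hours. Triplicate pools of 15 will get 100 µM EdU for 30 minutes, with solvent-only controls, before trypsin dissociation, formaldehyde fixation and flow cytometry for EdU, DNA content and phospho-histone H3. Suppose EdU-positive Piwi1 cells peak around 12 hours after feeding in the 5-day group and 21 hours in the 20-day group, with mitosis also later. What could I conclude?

Because your samples fall at different times of day, it is worth asking whether a daily rhythm in division could set these peaks. Nematostella has a circadian clock, but it is entrained mainly by light and temperature cycles, and its rhythms weaken in constant conditions. Your animals have neither cue, and shifting the feedings partly separates clock time from time since feeding. To produce a nine-hour gap, a residual rhythm would have to dominate the feeding response and affect the two groups differently. That is unlikely, and you can check by plotting the shifted cohorts against both time axes.

I would also consider whether prolonged starvation reduces EdU uptake or the size of the meal. Poorer labelling would mainly weaken the signal, rather than move its peak by three sampling intervals. Phospho-histone H3 does not depend on EdU uptake, and it is later too, while DNA content gives you another independent check. A smaller meal could contribute to the delay, so glance at gut filling, but an hour with plentiful shrimp should let both groups feed.

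The remaining limit is your window. A peak at 21 hours has only one later sample, so the true maximum could be later or broader. That would leave the delay intact or make it larger.

You could conclude that longer starvation delays cell cycle re-entry of Piwi1 cells after refeeding, with the S-phase peak roughly nine hours later, at about three-hour resolution, and mitosis following suit. Report when EdU labelling first rises above each group's unfed baseline as well, since onset reflects re-entry most directly. The result is consistent with deeper quiescence, although it does not show whether the delay lies within these cells or in the animal's digestion and nutrient signalling. Extending sampling to 30–36 hours would define the later peaks better.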